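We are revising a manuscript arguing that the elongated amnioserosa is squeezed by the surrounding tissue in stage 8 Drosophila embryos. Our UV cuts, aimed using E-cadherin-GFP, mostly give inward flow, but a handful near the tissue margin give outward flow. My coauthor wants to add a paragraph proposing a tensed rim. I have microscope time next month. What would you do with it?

I would find out whether those shots hit nuclei. Amnioserosa nuclei often stretch under junctions, and hits correlate with outward flow, though the reason is unknown. Cadherin alone cannot distinguish that from a tensed rim.

Repeat the marginal cuts with histone-RFP added. Using a stack taken just before firing, aim farther from any nucleus than your pilot damage reaches, and place some comparison cuts directly over nuclei. Reimage, score hits blind to flow, and tabulate them against direction. Propose the rim only if cuts that spare nuclei still flow outward. Meanwhile, call that handful unexplained and possibly artefactual.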